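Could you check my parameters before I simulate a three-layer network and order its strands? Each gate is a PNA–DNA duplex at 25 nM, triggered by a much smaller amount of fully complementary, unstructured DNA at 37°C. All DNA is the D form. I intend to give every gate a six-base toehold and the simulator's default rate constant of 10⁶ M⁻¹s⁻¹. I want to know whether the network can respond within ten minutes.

That default risks a badly optimistic prediction. The six-base plateau belongs to room-temperature all-DNA reactions. For PNA–DNA at 37°C, rates rise through ten bases and barely approach 10⁵ M⁻¹s⁻¹, although that picture rests on a single unstructured sequence family.

Redesign with ten bases and simulate both 10⁵ and 3 × 10⁴ M⁻¹s⁻¹. The 90% time, 2.3/(kC) with C at 25 nM, becomes roughly 15 to 51 minutes for one gate. Drop the ten-minute target. Order one gate first, time six-, eight- and ten-base inputs to completion against a blank, and use its measured rate to update the model.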